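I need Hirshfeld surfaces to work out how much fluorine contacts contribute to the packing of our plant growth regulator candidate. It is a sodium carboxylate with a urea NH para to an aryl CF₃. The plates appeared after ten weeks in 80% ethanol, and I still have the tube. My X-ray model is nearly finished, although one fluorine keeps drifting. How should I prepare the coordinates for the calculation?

Most people would split the CF₃ and export the major orientation, but that could yield contacts for nonexistent atoms. Weeks in wet ethanol can turn this group into COOH in such salts, though precedent is sparse.

Remove the fluorines and examine the residual density. Two maxima roughly 123° apart on a flat carbon suggest carboxyl, whereas three maxima or a torus suggest CF₃. Then check the liquor and rinsed plates by high-resolution negative electrospray for a 23.998 Da loss. Calculate fluorine contacts only if fluorine survives. Otherwise, regrow quickly in dry solvent.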